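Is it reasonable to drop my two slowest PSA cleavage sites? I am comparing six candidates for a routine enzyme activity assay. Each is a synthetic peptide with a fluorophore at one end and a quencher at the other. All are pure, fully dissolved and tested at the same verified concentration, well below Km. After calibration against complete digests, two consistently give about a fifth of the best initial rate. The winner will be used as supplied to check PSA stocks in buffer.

These signals arise when PSA cuts a peptide and separates the fluorophore from its quencher, so your calibrated slopes report cleavage directly. A slower slope means a poorer substrate under those conditions.

A good site can be wrongly rejected when it is tested inside a secreted trypsin-family zymogen lacking trypsinogen's acidic propeptide. There, the signal also depends on how much activatable enzyme the cells made, and you would put the propeptide upstream of the site before judging it. Your candidates are synthetic peptides, however, and will be used in that form. No expression step or zymogen stands between cleavage and signal.

Go ahead with the ordinary ranking. Subtract each peptide's enzyme-free slope, convert fluorescence to product concentration using its complete digest, and calculate kcat/Km as initial rate divided by the product of active enzyme concentration and substrate concentration. That approximation applies because you are well below Km. Drop the two slow candidates, and choose a fast one with a low, steady blank.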